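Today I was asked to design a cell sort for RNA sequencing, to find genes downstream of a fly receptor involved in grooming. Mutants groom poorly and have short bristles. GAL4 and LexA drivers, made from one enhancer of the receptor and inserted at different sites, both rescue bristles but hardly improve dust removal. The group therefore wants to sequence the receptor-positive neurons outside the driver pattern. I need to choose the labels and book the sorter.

The whole sort depends on those outside neurons being the grooming cells, and our only evidence is failed rescue. But both drivers carry the same piece of the receptor locus. If that piece impairs grooming itself, I might discard precisely the neurons we want. The booking can wait for some crosses.

First, and most important, I will dust receptor-normal flies carrying each driver with no effector, at the dosage used for rescue. Matched flies without drivers give the baseline. Bristles get their own score, since good bristles cannot vouch for grooming.

Second, I will compare the two constructs. A grooming defect with both activators at both sites points toward their shared enhancer. Another enhancer in the same vector and landing site will help me check the backbone.

Third, I will set the rescued mutants against driver-only flies as well as wild type. If the driver leaves even normal flies dusty, dusty rescued flies give me no reason to sort outside its pattern.

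Fourth, I need a preferably sparse driver from an unrelated gene that reaches the originally labeled neurons. I will verify that with an endogenous receptor reporter and make sure its carriers groom normally.

Fifth, I will use it with our usual cDNA and RNAi effectors, keeping the old fragment out entirely. If rescue is complete and knockdown spoils grooming, its cells become the sequencing target. I must check which express the receptor, because the relevant ones need not all lie in the overlap.

Sixth, I will inspect every intersection and subtraction scheme. Using an interfering enhancer to drive GAL80 would carry the problem straight into our sequencing samples. Such stocks are for anatomy and unaffected traits.

Support for this artifact is thin, and its mechanism is untested. If our drivers groom normally, the outside neurons remain sensible candidates, once I have considered dose, timing, isoform, and background.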